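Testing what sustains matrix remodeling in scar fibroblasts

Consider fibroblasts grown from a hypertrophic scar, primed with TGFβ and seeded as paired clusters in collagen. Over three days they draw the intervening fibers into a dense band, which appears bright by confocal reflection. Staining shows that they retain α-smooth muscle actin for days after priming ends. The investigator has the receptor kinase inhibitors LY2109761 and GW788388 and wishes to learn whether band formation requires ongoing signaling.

It is tempting to apply an ample dose and verify that SMAD is off and the cells are alive. Both conditions can hold while the inhibitor itself promotes remodeling. In activated dermal fibroblasts, expect these compounds to do little below 1 µM, work at a few micromolar and lose their effect above roughly 10 µM. At 20 µM, LY2109761 can activate ERK and produce remodeling with no added TGFβ. An excess can thus cancel the whole inhibitory effect, and the dose must be chosen from the collagen response.

Begin by comparing primed cells with and without TGFβ in the gel, since lasting markers do not guarantee lasting remodeling. Space clusters 900 µm apart and, at 72 hours, average the reflection signal through a fixed, cell-free volume between them.

Next comes the essential experiment. Prepare threefold dilutions from 20 µM down to about 0.25 µM, holding DMSO constant at no more than 0.2%. Apply each to two sets of gels, and add TGFβ to only one set 90 minutes later. Signal above vehicle in the other set exposes stimulation by the compound.

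Express inhibition as (T − D)/(T − C), where T denotes TGFβ alone, D denotes TGFβ with inhibitor and C denotes vehicle. Read every point, because a standard sigmoid cannot represent a reversal. Assay SMAD activity, cell death and phospho-ERK relative to total ERK in parallel. The working dose is the lowest that stops SMAD signaling and suppresses bands without toxicity or ERK activation.

If bands survive a high dose, reduce it first, then test a nontoxic MEK inhibitor against the high-dose response. MEK and ROCK inhibitors also block ordinary TGFβ-induced remodeling, so neither identifies the stimulus.

These ranges derive from one culture system and must be redetermined for scar cells. The ERK evidence concerns only LY2109761 in 2D culture, and relevance in vivo is unknown.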